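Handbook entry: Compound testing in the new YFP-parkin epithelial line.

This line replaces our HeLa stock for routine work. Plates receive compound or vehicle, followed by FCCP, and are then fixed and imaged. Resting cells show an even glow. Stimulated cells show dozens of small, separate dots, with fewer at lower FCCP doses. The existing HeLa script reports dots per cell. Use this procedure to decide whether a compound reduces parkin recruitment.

1. Look at the control images first. Counts can miss partial inhibition when parkin gathers into one or two large puncta that shrink without disappearing. Such cells need total area and punctum-to-cytoplasm intensity.
2. Keep the counting script for this line, because its dots are numerous and separate, and their number follows stimulus strength.
3. Check the outlines in a few fields, so that each dot is counted once.
4. Compare dots per cell between compound and vehicle across independent plates. Record cell number too, because toxicity can mimic inhibition.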